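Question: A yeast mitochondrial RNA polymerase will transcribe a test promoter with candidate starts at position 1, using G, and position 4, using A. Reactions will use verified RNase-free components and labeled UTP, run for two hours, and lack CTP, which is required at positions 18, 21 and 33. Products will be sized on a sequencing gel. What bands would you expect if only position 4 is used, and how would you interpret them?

Model answer: Degradation is the familiar source of extra bands, but the components are verified free of RNase.

The weakness is that origin will be inferred from one measurement. Molecules with different histories can measure alike, and the observer tends to recognize only the anticipated one. Thus a type 1 prion sample, mildly digested and probed with a certain antibody, can yield a fragment of the size used to diagnose type 2.

Position 4 should give a 14-nucleotide RNA. If misincorporation or stray CTP carries some chains on to 21, it will also give a 17-nucleotide RNA, precisely the length predicted for position 1. An unused start would appear active. Whether this enzyme leaks appreciably is a suspicion that needs testing.

Omission does not guarantee stopping, so a 17-nucleotide band would place only an upper bound on upstream initiation. I would identify its 5′ end in separate γ-32P ATP and γ-32P GTP reactions, with no phosphatase and with an inactive-enzyme control. Read-through should put ATP label in both bands. Lacking such evidence, I would report upstream use as anywhere from zero to its apparent share.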